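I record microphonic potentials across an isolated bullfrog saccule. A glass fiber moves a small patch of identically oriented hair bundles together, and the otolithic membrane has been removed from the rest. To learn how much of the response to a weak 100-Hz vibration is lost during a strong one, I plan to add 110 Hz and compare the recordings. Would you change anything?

A hasty warning that close frequencies leave only a tiny difference would be wrong here. That happens in the mammalian cochlea, where cells around the traveling-wave peak respond at different phases and their currents cancel at the round window. Your fiber drives identically oriented bundles together, so their currents add.

Keep 110 Hz. Alternate the conditions, analyze whole cycles of both frequencies, and subtract the complex 100-Hz amplitude with the strong vibration from that without it. Check the difference against repeat-to-repeat noise, and read it as the suppressed part of the patch's response.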